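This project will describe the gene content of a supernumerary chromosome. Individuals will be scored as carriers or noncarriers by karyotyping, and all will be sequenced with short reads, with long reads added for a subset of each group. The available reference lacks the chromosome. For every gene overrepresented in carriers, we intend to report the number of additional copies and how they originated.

The customary rule labels a gene a retrocopy when only its exons gain coverage. That rule also captures complete duplicates whose introns have changed too much for short reads to map, so we will use depth for counting and require structural evidence for origin.

Depth will be scaled to each sample's genome-wide mean. For single-copy diploid loci well covered in noncarriers, additional copies will be estimated as 2R − 2, where R is the exonic carrier-to-noncarrier ratio.

Long reads will undergo two separate alignments. A genomic alignment will identify complete duplicates by carrier excess across the whole gene, with much denser variation in introns. A splice-aware GMAP alignment of candidate reads, clipped and unmapped reads included, will identify retrocopies by direct exon joins. This second pass is essential because standard genomic settings can overlook them.

Assignments must account for all alignments and recur among carriers. Remaining genes will be reported as exon amplifications of unresolved structure. Because misclassification is documented only by examples in fishes, we will assume no error rate and inspect every candidate.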